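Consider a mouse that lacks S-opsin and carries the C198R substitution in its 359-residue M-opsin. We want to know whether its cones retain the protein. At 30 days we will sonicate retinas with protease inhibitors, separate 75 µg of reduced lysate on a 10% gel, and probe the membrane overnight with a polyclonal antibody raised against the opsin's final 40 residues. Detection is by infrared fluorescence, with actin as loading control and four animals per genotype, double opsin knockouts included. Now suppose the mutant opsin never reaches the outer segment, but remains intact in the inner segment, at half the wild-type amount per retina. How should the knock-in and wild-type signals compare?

The first thing to check is whether the antibody sees both proteins equally. Its target spans residues 320 to 359, far from position 198, so an intact mutant carries the same epitopes. C198R may disrupt a disulfide and misfold the protein, but after reduction and SDS treatment that should have little bearing on recognition of the tail. Location should not matter either, because sonicating whole retina samples inner and outer segments alike.

Recovery deserves a little more thought. Opsins aggregate when boiled, and a misfolded one could be preferentially lost in a pellet or at the top of the gel. To make half look like none, nearly all of it would have to be lost, which is unlikely with proper SDS solubilization. Add detergent before any clearing spin, avoid boiling, and inspect the whole lane. Altered glycosylation could shift or sharpen the band, but would not change its integrated signal much.

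Normalization could mislead if the mutant retina had lost much of its total protein. However, cones make up only about 3% of mouse photoreceptors, so even substantial cone damage would barely change actin or the fraction of a retina represented by 75 µg.

Under your supposition, the knock-in should give about half the wild-type signal after normalization to actin, provided detection is in the linear range. Expect a band at roughly 40 kDa that is absent from the double knockouts. The blot would show that the protein is retained, while its inner segment location would need staining of sections.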